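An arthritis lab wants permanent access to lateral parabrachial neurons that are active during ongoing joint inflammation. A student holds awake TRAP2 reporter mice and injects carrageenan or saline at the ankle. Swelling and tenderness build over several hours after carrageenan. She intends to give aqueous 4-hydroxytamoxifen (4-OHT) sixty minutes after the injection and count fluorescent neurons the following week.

**Question 1. What besides inflammation could her schedule capture?**

It could capture the response to restraint and puncture, which also excite parabrachial neurons. CreER outlasts that brief activity, so early 4-OHT can mark those cells permanently. Saline controls reveal the extra labeling without identifying the unwanted cells in inflamed mice.

**Question 2. How should she choose a better interval?**

She should test carrageenan and saline at two and five hours, with 4-OHT alone as the baseline. After counting matched sections and treating mice as replicates, she should pick the interval where saline nears baseline while carrageenan stays high. That separation matters more than total yield. Waiting can work because inflammation continues after the response to the needle ends.

**Question 3. Can she assume that five hours is best?**

No. That figure has only preliminary support, from formalin in the central amygdala, and her own pilot must show whether it transfers. If saline remains elevated, she should try a later dose. She may lose neurons active only at onset, which is acceptable when studying ongoing inflammation.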